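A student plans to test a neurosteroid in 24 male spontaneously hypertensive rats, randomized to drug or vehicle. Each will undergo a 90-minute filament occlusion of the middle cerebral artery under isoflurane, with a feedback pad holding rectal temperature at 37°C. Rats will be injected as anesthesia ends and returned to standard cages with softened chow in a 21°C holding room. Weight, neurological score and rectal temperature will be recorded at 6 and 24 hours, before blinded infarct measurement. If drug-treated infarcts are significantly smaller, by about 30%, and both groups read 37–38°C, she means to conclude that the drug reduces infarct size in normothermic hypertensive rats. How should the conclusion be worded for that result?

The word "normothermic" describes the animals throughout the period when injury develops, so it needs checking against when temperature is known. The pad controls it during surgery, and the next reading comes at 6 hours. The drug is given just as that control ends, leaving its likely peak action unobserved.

What would happen during those hours with no drug at all? A small animal emerging from isoflurane has dilated skin vessels and reduced heat production, and here it exchanges a heated pad for a 21°C room. Cooling should therefore be expected in controls too, whether or not the neurosteroid adds to it.

Physiology gives the direction only. It took measurement in postoperative rats to find that the fall can be 2–3°C, bottoms out in roughly the first hour, and can be gone by six. Direct evidence after stroke is thin, although fever is no dependable offset. Logging a few vehicle animals from waking would show it. Randomization preserves the treatment comparison, but that comparison would have been made in cooled animals, and the benefit might depend on the cooling.

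The conclusion should read: "The neurosteroid reduced 24-hour infarct size by about 30% in male spontaneously hypertensive rats under unwarmed recovery. Early temperature was unmeasured, and hypothermia in both drug and vehicle groups is likely." Reserve "normothermic" for an experiment with warmed recovery cages and early temperature records.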